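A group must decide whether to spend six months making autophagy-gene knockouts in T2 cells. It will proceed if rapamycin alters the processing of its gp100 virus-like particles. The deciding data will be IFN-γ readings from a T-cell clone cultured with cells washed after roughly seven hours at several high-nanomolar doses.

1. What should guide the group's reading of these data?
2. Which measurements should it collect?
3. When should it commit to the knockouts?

**Answer 1.** Washed, rapamycin-treated T2 cells elicit less IFN-γ even with peptide that requires no processing, probably through general suppression. A reduced particle response is therefore expected and cannot alone justify knockouts, however normal early viability and MHC-I look.

**Answer 2.** It should measure particle uptake and responses to both particles and minimal peptide at every dose, first matching the antigens below saturation.

**Answer 3.** It should divide each response by its own vehicle control and compare the ratios. It should commit only if a difference, unexplained by uptake, suggests a processing effect.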